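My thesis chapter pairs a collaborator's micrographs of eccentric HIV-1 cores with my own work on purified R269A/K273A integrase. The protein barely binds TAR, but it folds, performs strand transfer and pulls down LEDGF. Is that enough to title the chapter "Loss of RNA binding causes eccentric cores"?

No. Those residues also bind INI1/SMARCB1, and your mutant impairs both interactions about equally, as does K264A/K266A. Folding, strand transfer and LEDGF binding cannot expose that overlap.

Assay your C-terminal domain against TAR and INI1(183–304) side by side, below saturation in about 100 mM NaCl. Subtract background and express each signal relative to wild type, including W235F as a control that keeps both. Only RNA loss with preserved INI1 binding supports selectivity. Expect both to drop, and title the chapter "A shared integrase surface is needed for normal cores".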